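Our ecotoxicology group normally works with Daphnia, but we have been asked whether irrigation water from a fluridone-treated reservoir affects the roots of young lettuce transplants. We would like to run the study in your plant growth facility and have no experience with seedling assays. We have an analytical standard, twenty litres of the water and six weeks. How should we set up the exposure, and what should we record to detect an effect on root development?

Grow lettuce in small pots of washed sand, which releases roots easily and binds less fluridone than compost. Transplant uniform week-old seedlings and expose them for 14 days at about 20°C with 16 hours of light, leaving time for a repeat.

Compare reservoir water at 100%, 50% and 25% with clean water of similar pH and hardness. Add standards at 1, 3, 10, 30 and 100 µg/L, plus a solvent control, keeping solvent at 0.01% or less. Give everything the same nutrients and randomise eight pots per treatment, each with its own saucer. At 25 ml per pot daily, each run uses about five litres of reservoir water.

Store the water cold and dark, since fluridone degrades in light, and have its concentration measured now.

At harvest, wash and scan the roots. Record primary and total root length, lateral root number, and root and shoot dry mass. Photograph new leaves twice weekly, because bleaching is fluridone's characteristic symptom and may precede root effects.

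In Arabidopsis, fluridone can increase branching on existing root while reducing it on new growth, so totals can hide an effect. Lettuce may differ, so check by measuring primary roots at transplanting and counting laterals above and below that length separately, ideally harvesting extra pots around day four.

Fit concentration responses as you would for Daphnia, with the pot as the replicate. If the water does more damage than the matching standard, suspect another constituent.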